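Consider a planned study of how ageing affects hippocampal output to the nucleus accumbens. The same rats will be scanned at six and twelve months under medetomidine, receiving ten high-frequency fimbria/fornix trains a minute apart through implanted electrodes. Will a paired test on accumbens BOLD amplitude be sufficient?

Pairing removes differences that an animal carries from visit to visit. It cannot remove a state that the measurement triggers on some visits only, and a change of state then masquerades as change over time.

Here, the first train produces a prolonged hippocampal response in about half of sessions, probably through afterdischarges, and responses to much later trains differ too. A rat that switches between visits could appear to gain or lose function with age. The accumbens trace may show no prolongation to warn of this.

Each scan must therefore be classified before averaging. Blind to age, judge whether its first hippocampal response returns promptly to baseline, and give the accumbens data that label. Average trains five to ten, then compare ages within a class, expecting that some rats will lack a matching pair. Present class counts at each age and the full paired result alongside, as ageing may change how often prolongation occurs.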